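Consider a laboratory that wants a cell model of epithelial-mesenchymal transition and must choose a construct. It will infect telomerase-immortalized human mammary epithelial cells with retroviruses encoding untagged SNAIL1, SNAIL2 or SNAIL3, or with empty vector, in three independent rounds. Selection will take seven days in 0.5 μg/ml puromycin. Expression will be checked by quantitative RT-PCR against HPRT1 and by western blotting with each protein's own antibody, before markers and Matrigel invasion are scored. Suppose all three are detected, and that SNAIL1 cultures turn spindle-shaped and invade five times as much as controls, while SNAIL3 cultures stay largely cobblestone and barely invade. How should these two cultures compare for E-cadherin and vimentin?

Let's follow a cell through the experiment. It integrates the virus, starts making its SNAIL protein and spends a week in puromycin while uninfected neighbours die. With SNAIL1, it represses E-cadherin transcription, loosens its junctions and builds up vimentin. Could it revert before we measure it? Expression continues from the integrated construct, and the spindle shape and fivefold invasion tell us that the programme is still running. Selection stress is an unlikely cause, since the vector cells experience it too.

Now suppose our cell makes SNAIL3 but degrades it quickly. Separate antibodies cannot show that the proteins are equally abundant, so its weak effect could reflect low levels. That would matter if we were ranking potency per molecule. Here we are comparing cultures and choosing a construct, and a cell that stays cobblestone should retain its epithelial markers whether SNAIL3 is scarce or intrinsically weak.

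We should therefore see lower E-cadherin and higher vimentin in the SNAIL1 cultures than in the SNAIL3 cultures. SNAIL3 cells should stay close to the vector controls, with junctional E-cadherin and whatever baseline vimentin these mammary cells express, perhaps with a slight shift. SNAIL1 is the construct to choose.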